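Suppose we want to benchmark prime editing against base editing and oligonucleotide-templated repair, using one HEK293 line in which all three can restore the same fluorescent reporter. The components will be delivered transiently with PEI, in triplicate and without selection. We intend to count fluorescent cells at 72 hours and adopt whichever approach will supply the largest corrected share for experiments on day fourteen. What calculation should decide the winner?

Start with the cells behind the percentage. At 72 hours, let a fraction f be corrected. All of these descend from cells that took up the editing components, whereas the remainder includes cells that took up nothing.

Let corrected cells multiply by a net factor a before harvest, and the rest by b. Ignoring further editing, the harvest fraction is

F = fa / [fa + (1 − f)b].

Thus F equals f only when a equals b, which inheritance does not guarantee. After transient prime editing of unselected HEK293 reporter cells, F is considerably below f, especially with PEI. Yet corrected cells that have been sorted and allowed to recover match the growth of unedited ones.

Why, then, is a smaller? Probably the cells given the most reagent and DNA die or lag, although temporary harm from editor expression or nicking is also possible. The benchmark does not depend on settling this, because F can be measured directly.

The size of the fall isn't established for the other editors, so we cannot assume that they hold steady or that a common factor cancels. The procedure follows.

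1. Replace PEI in every arm with the same gentler reagent, choosing among Lipofectamine LTX, FuGENE 6 and TransIT-LT1. These raise the prime-edited fraction and lessen its fall without abolishing it.
2. Read all triplicates at 72 hours, passage them alike, and read them again on day fourteen.
3. Calculate f − F for each arm. A drop beyond replicate scatter means its early value exaggerates its yield.
4. Compare the approaches using F.

If transient yields prove inadequate, a separate option is to integrate a selectable prime editor under CAG rather than CMV, checking expression before faulting the guide. For the benchmark itself, adopt the approach with the highest day-fourteen fraction.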